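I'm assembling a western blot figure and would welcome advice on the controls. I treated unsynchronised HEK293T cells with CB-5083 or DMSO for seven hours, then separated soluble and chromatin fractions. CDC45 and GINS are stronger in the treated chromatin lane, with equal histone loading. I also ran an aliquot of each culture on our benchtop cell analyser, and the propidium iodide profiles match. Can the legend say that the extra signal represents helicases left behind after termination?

A DNA profile shows how cells divide their time among phases, and it stays the same when every phase slows by the same factor. Several hours of p97 inhibition appears to do roughly that. Your matching profiles could therefore come from one cycling culture and one that has almost stopped. Stalled forks contain CDC45 and GINS, and a blot pools them with terminated helicases.

Before writing that legend, follow a marked population in sister dishes at the same density and dose.

First, label the still untreated cells with 10 µM EdU for 20–30 minutes and fix one dish as the starting reference. The order matters most here, because labelling beforehand lets you see how much DNA those cells gain under the drug.

Second, rinse away the EdU and apply CB-5083 or DMSO. Collect at three and a half hours, at seven hours and when DMSO cells finish S phase, as judged from a pilot.

Third, stain for EdU, DNA and phospho-histone H3, and use a cytometer that can read all three. Select single, labelled cells that have not divided and calculate:

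position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak).

Make sure the DMSO value rises from roughly 0.5 towards 1, then compare the treated rise with it. Compare the shares of labelled cells arriving at 4N or back in G1 as well.

Fourth, count mitotic cells and measure synthesis with a closing EdU pulse in previously unlabelled dishes. I would expect both to be reduced, though you need to establish that for your line.

If progress and synthesis are normal, showing excess CDC45 in G2 cells would support your legend. If the cohort trails, write that the bands may include both stalled and terminated replisomes. Blotting cells sorted for equal DNA content would leave the same ambiguity. Seek confirmation by depleting LRR1 or UBXN7, which should retain the helicase without lowering EdU incorporation.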